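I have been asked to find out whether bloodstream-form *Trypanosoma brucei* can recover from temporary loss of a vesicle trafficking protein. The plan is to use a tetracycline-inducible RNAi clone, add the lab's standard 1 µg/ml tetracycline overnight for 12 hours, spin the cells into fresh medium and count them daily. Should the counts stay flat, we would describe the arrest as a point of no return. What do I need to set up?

First I need the lowest inducer dose that fully arrests this clone. In a VSG RNAi line, 300 pg/ml doxycycline is enough. Tetracycline does the same at about 2 ng/ml, though less reproducibly, so our standard dose is 500 times what that line needs. Those cultures regrow after 12 hours in low doxycycline and a wash, presumably because too little inducer stays behind to keep RNAi going. Flat counts after our standard dose would leave me unable to say whether the knockdown had ever stopped.

I can't promise better recovery from a low dose, but it is a workable way to run the pulse. My target is different, so the VSG figure only tells me where to centre the series.

I will set up 0, 0.03, 0.1, 0.3, 1 and 3 ng/ml doxycycline beside the standard tetracycline induction. At 12 hours I will split each culture, wash one half into inducer-free medium and leave the other alone. Both halves get counted for at least three days, and the working dose will be the lowest that holds the unwashed half fully arrested.

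I will also follow target mRNA after the wash. With VSG, growth takes about a day to resume and the message is back to normal within about two and a half days, so I mustn't give up on the first morning.

At washout I will plate tenfold dilutions of induced cells and of washed, uninduced controls. VSG knockdown costs roughly 30-fold in clone formation, which means a flask can fill up from a small minority. Anything that regrows gets 1 µg/ml tetracycline again. A second arrest would argue strongly against resistant mutants, though a few cells might have slipped through the first without fully stopping.

I will book the titration for this week, and write "point of no return" only if growth stays blocked after I have confirmed that induction ended.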